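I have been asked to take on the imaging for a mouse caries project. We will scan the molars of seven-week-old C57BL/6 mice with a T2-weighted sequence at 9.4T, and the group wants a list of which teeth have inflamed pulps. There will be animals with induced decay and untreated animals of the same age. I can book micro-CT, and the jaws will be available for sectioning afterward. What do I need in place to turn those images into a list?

My first instinct is to mark every bright pulp horn, but I need to see what a healthy mouse horn looks like. In young male Sprague-Dawley rats at 7T, sound horns are almost always bright and have no CD43- or CD68-positive cells. Horns under moderate decay look alike despite containing some. Whether this carries over to mice on our magnet is unsettled, so I will check for it.

First, I will stage every tooth from micro-CT alone. Decay in the middle third of dentin is moderate, decay in the inner third is deep, and an opening into the pulp is an exposure.

Second, I will fix one MRI protocol for both groups. The rat settings of 3500 ms repetition time, 36 ms echo time and 0.3 mm slices give me a starting point, though smaller teeth may need thinner slices.

Third, someone else will code the files so that I can score horn brightness and its spread without knowing the group.

Fourth, I will stain a few sound teeth for CD43 and CD68, including a deeply carious tooth to show that the stains work. If sound horns are bright and free of these cells, brightness limited to a horn goes down as nondiagnostic. That would show that we have the same problem, without explaining its cause. With any other outcome, I still have to validate brightness against histology before using it.

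Fifth, I will look for the advanced patterns known from rats, which are wider coronal brightness under deep lesions and darkening around exposures. In rats that dark zone is heavily inflamed and inflammation continues past its edge, so I will not score it as recovery. Even there, the accuracy of this visual reading is unproven.

I will book the staining with the first scans and base all early pulpitis calls and severity grades on sections.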